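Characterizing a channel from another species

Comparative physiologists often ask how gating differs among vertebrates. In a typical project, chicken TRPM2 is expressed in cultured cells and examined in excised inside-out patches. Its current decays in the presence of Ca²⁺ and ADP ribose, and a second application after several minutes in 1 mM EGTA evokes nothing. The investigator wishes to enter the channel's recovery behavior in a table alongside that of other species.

An entry of "irreversible" could mistake a property of the bath for a property of the channel. About 1 nM Ca²⁺ persists in this EGTA solution, and a state promoted by Ca²⁺ can bind it far more strongly than activation suggests. Human TRPM2 appears to be trapped in this way, yet regains some activity at low picomolar Ca²⁺. That evidence is qualitative, and the chicken channel needs its own test.

Follow the EGTA wash with an equally long one in 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES at pH 7.1. This solution must lack Mg²⁺, which ties up CDTA, and ADP ribose, which holds channels inactivated. Maintain 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout. End each wash with a 1–2 s agonist pulse.

Current that reappears only after CDTA points to trapping, although removal of structural metals remains possible. In that event, vary the wash time and tabulate the time constant, the plateau and the calculated free Ca²⁺. Otherwise, write "no recovery detected" and specify the conditions.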